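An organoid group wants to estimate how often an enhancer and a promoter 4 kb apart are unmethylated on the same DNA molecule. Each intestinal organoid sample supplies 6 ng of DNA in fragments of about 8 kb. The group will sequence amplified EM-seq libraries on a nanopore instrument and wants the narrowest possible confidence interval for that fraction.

For a fraction p measured from n independent molecules, the standard error is √[p(1 − p)/n]. PCR copies add nothing to n, so precision depends on how many original spanning strands amplify.

Suppose breaks occur randomly at a frequency b per base. A strand of length L survives with probability exp(−bL). Long strands are therefore especially vulnerable, and deeper sequencing cannot replace them. Reducing heat should reduce b.

However, APOBEC needs separated strands, conventionally obtained with 20% formamide at 85 °C. Raising formamide to 67% lowers the melting temperature by approximately 0.6 × 47 ≈ 28 °C, leaving ample room to work five degrees cooler.

Accordingly, recover all the protected, cleaned DNA in 6.6 µL, supply 13.4 µL formamide, incubate for 10 minutes at 80 °C, and snap-chill. Proceed straight to a 100 µL deamination, whose 13.4% formamide the enzyme tolerates. Purify and use uracil-tolerant long-range PCR.

This model plausibly explains the higher yield, but the mechanism is unproven. Verify conversion with unmethylated control DNA, and obtain n from deduplicated reads spanning both sites.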